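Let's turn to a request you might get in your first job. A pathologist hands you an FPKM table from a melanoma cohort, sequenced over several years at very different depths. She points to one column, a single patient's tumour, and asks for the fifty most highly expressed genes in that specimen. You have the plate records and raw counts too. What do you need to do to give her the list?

Sort that column from highest to lowest. You may remember that many genes in tumours don't scale in proportion to library size, so FPKM values pooled across periods of very different depth can create false correlations and hide real ones. For co-expression across this cohort, you would first use RUV-III with pseudo-replicates. But she is asking about one tumour, and nothing is compared across samples. The library-size factor divides every gene in that column by the same number, which cannot change their order. Send her the top fifty by FPKM.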